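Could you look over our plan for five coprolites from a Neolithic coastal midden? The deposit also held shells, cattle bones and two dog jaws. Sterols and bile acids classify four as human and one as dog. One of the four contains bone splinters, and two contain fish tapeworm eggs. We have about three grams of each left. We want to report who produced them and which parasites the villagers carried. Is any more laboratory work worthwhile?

Yes, sequence all five for host DNA before giving the villagers a tapeworm. Even a clean human lipid result can accompany abundant dog DNA, although nobody knows how often. Begin with the bony specimen if you like, but the others need the same test.

Purify DNA from about 0.25 g of each core, running blanks and midden sediment alongside. Aim for 2–4 million shotgun reads apiece. Keep unique reads of 24 bases or longer and classify them by lowest common ancestor, using a broad database with dog, human and livestock genomes.

Give the dog and human counts, plus the dog share of their sum. Judge that share against your controls and securely attributed coprolites, as there is no established boundary. Ancient reads should be short, with C-to-T changes at their ends. Bear in mind that eaten dog meat or later contamination could contribute DNA.

Attribute specimens where both methods agree. Where dog DNA dominates despite human lipids, report the disagreement and omit the specimen from human totals as possibly canine. Unusable DNA leaves the producer unconfirmed. Keep your egg identifications even if no parasite reads appear, because shallow sequencing readily misses helminths.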